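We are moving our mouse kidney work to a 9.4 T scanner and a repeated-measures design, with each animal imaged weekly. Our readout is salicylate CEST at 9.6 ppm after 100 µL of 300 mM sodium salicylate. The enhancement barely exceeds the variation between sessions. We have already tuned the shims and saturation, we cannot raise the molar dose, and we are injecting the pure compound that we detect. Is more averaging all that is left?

What catches my eye is that you inject the detected compound and take that to be the best case. This assumes that nothing else would deliver salicylate to the kidney more effectively. Aspirin DL-lysine has no 9.6 ppm signal of its own, yet it is hydrolyzed within minutes in a mouse and can give a quicker, roughly threefold larger renal response.

Use your repeat visits for a crossover. Once you know that about 240 mg/kg of aspirin is tolerated, give each mouse both agents a week apart in random order, freshly prepared at your present volume and molarity. Take a B0 map, M0 and baselines each time. Interleave ±9.6 ppm for 60–70 minutes, starting from 6 µT for 3 seconds and a 10-second repetition time. Plot the change from baseline in 1 − Mz(+9.6 ppm)/M0, the fractional signal loss under saturation, and compare each animal's smoothed peaks at 30–40 minutes.

The size of the benefit is uncertain, and your field strength may affect absolute contrast, so let those paired differences decide.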